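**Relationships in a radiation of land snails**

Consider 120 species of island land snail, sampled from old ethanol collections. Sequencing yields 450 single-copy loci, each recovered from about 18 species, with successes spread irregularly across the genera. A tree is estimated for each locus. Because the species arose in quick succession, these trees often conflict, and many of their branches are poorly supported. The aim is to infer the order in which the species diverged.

The customary choice, hybrid weighted ASTRAL, beats unweighted ASTRAL-III when genes randomly lack 20–60% of species, but it can fall behind near 80%. These loci lack 85%.

Therefore, give the original gene trees to Asteroid, unweighted ASTER and ASTRAL-III, and mark disputed clades. Asteroid is usually the best of these. Beyond 90% missing, ASTRAL-III can itself deteriorate, so add Asteroid's splits to its search. Pattern also matters, as loci restricted to clades call for support-weighted ASTRID.

These thresholds rest on limited evidence. Test borderline choices by simulating genes with your own gaps.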